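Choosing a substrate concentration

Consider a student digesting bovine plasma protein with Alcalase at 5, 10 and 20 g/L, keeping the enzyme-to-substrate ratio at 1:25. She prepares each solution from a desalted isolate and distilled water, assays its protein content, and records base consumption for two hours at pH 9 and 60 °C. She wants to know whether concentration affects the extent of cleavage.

With crude citrated plasma, such a series calls for dialysis first, because small solutes can depress measured hydrolysis even in the weakest solution. This isolate is already desalted, so the student can compare her runs directly.

For each, the degree of hydrolysis in percent is 100 × V × N / (m × 0.992 × 8.3), where V is base volume in mL, N is its normality and m is protein in grams. She should plot these values against concentration and read differences exceeding replicate scatter as effects of loading.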